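When does one gate hold two kinds of cell? In the resting mouse abdomen, the surface protein CD115 is commonly taken to identify macrophages. Apparent dendritic cells carry it too, inflating the macrophage count until a further stain, RELMα, separates them. Any marker used beyond its original survey can likewise conceal a second population.

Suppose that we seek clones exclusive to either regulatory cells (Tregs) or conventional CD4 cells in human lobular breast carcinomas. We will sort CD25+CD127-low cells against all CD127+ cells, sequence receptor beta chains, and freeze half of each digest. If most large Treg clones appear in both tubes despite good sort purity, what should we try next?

Here CD127 stands where CD115 stood, assigning a lineage on the strength of its behaviour elsewhere, in blood. If Treg-like cells retain it, their clones will appear on both sides, and we will wrongly reject them as shared with conventional cells. Deeper sequencing would preserve that mistake.

In breast tumors, CD25+CD127+ cells can resemble activated Tregs and take part in much of the sharing, although the evidence is slender. No equivalent of RELMα is established for dividing them, and they may be an intermediate, so they need their own category.

Thaw the reserve and index-sort the CD4 cells for single-cell expression and receptor sequencing. Compare FOXP3, CCR8, LAYN and CTLA4 across CD25-negative, CD25+CD127-low and CD25+CD127+ cells. Then recalculate each pairwise overlap. If pooling caused the disappointment, Treg sharing with the CD25-negative group should be lower.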